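Anyone testing an antiviral coating would take bare stainless steel for a blank. I read that it can be one during brief drying, yet sharply reduce recovery of the same virus over long wet contact. A working coating then seems to do nothing.

Immunologists have a similar problem with MR1 protein carrying the ligand 6-FP. This negative control doesn't stimulate T cells on a plate, but can at high doses with dendritic cells present. Nobody knows why. Both controls are quiet under one challenge and active under another.

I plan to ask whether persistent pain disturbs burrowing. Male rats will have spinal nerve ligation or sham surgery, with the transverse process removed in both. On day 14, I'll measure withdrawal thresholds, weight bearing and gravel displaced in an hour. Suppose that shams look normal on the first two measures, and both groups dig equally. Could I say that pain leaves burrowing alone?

My only reference has been operated on, and I'd be declaring it inert after mild tests, as if approving steel from drying alone. If both groups hurt, both might dig less, and I'd dismiss a real effect. That consequence for burrowing is only my suspicion.

What is known is that these shams can remain hyperalgesic on the operated side at two weeks, with normal thresholds and weight bearing. Other labs' findings are inconsistent, so I need my own check. I'll add age-matched naive rats to every test. Before surgery and on day 14, after burrowing, I'll apply filaments up to 100 g, five times each, and grade reactions from 0 to 4. If the area under the curve beyond the preoperative threshold increases more in shams than in naive rats, I'll describe them as surgical controls with residual hyperalgesia.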